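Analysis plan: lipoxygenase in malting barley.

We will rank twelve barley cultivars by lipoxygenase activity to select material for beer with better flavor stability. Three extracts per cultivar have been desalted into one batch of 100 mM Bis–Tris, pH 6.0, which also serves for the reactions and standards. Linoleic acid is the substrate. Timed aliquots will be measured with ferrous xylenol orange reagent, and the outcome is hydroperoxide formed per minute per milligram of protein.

The usual first choice is to convert every absorbance with a single standard curve, and that is appropriate here.

It would fail if we were comparing different buffers or pH values. These can change the color yield by as much as about twofold despite the reagent's excess acid, so each would need its own calibration. Different substrates would also need attention because their hydroperoxides respond unequally. Our extracts, reactions and standards, however, share one batch of Bis–Tris at pH 6.0, and every reaction forms linoleic hydroperoxide. One slope applies to all twelve cultivars.

The analysis will proceed as follows.

1. Reagent will be freshly prepared in 9:1 methanol/water with 440 mM perchloric acid, 2.0 mM ferrous sulfate and 0.29 mM xylenol orange.
2. One linoleic hydroperoxide dilution series, including a blank, will be made in the assay buffer. Its stock concentration will be established at 234 nm using ε = 25,000 M⁻¹ cm⁻¹.
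3. Standards, reaction aliquots and no-enzyme controls will each be mixed at 30 µL to 150 µL of reagent, held for 15 minutes at room temperature and measured at 570 nm.
4. A line will be fitted to the linear portion of the series. Samples beyond it will be diluted in assay buffer and measured again.
5. Concentration will equal (sample absorbance − control absorbance) / slope, multiplied by any dilution factor. An independently prepared standard will verify the conversion.
6. Initial rates will be taken from the early, straight portion of each time course and divided by protein concentration.
7. Cultivars will be ranked by mean specific activity and reported with confidence intervals, treating the extract as the replicate.

Because the standard is the reaction product itself, no response factor is needed. No further calibration curves are planned.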